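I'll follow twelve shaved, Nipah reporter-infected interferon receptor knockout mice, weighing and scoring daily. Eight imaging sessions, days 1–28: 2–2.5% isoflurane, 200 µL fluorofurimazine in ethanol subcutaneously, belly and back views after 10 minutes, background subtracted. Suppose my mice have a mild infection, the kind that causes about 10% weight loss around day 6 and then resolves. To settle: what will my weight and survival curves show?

Your curves will reflect the imaging procedure as well as the infection, and the substrate vehicle matters most. Taken as written, 200 µL of ethanol is about 158 mg, or roughly 6–8 g/kg in a 20–25 g mouse. That is well above a dose that causes unconsciousness and approaches the lethal range. Subcutaneous delivery slows absorption somewhat, but you would be adding isoflurane to a drug that already depresses breathing and body temperature. Neat ethanol also kills tissue at the injection site, and you plan eight doses. If you actually mean a little ethanol stock diluted in buffer, the picture changes: 10% ethanol gives roughly 0.7 g/kg, which is unlikely to cause deaths.

Shaving and repeated anaesthesia can also chill mice and reduce feeding. With brief sessions and warming, I would expect only small, temporary weight dips from those alone, although they would worsen ethanol-induced hypothermia.

As written, then, you are unlikely to see a clean 10% dip followed by recovery and full survival. Expect prolonged sedation, skin necrosis, deeper or repeated weight loss, and probably deaths or humane-endpoint euthanasias clustered within a day or two of imaging, possibly from the first session. The number lost can't be predicted reliably, and the ataxia and lethargy could easily be scored as Nipah neurological disease.

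Before starting, confirm the final ethanol concentration and replace neat ethanol with an aqueous fluorofurimazine formulation intended for animals, such as the poloxamer 407 preparation. Agree the change with your vet, keep the mice warm through recovery, and include uninfected mice given the same injections and imaging. With that corrected, your mild infection should give a trough of about 10% near day 6, recovery over the following week or so, and survival at or near 12 of 12 on day 28.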